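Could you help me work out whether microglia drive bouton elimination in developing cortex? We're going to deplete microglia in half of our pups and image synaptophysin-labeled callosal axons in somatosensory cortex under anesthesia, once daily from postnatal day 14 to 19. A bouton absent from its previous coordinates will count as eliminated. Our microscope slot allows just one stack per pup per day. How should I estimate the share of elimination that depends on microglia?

Those stacks won't give you that share. Some of these puncta, including large ones, move, split or merge within minutes, so vacated coordinates can overstate elimination. Without movies to test your scoring, measure net density.

Count the same volume with fixed settings, omitting sessions with bone regrowth or shifted mean punctum intensity. Average count/volume over days 14–16 (D₁) and 17–19 (D₂), calculate 100 × (D₂ − D₁)/D₁, and plot every field before comparing groups. Density reflects formation and elimination together, so frame your conclusion as whether depletion alters net bouton gain or loss.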